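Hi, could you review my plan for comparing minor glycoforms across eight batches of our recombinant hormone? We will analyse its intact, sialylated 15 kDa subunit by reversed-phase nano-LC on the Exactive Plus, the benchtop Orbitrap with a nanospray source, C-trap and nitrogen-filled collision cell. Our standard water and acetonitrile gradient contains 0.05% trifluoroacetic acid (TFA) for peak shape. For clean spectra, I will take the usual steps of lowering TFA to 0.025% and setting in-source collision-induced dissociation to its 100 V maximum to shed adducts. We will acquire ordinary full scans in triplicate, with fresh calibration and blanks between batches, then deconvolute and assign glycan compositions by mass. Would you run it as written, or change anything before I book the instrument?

Let's take a glycoform from the column to the detector. It first spends a short time in dilute acid. That can remove sialic acid, but substantial hydrolysis generally needs heat or longer exposure, so I wouldn't change the gradient for it. Halving the TFA may broaden peaks somewhat, which is tolerable when you distinguish forms by mass.

It leaves the spray carrying some TFA and is then accelerated through the source region. Those collisions shed adducts, but they can also break sialic acid linkages, which I know to be particularly fragile. A setting that suits an antibody may be harsh for a 15 kDa subunit. Losing one residue removes 291 Da and leaves exactly the composition of a real, less sialylated glycoform. Just 2% loss from a dominant species would triple a neighbour present at 1% of its abundance.

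Maximum voltage also doesn't guarantee complete cleaning. In an ordinary full scan, ions generally pass from the C-trap to the Orbitrap without deliberate activation in the collision cell, so surviving adducts are recorded. Each adds 114 Da, only about one dalton from exchanging a sialic acid for two N-acetylhexosamines. An isotope assignment error could turn that into another plausible minor glycoform.

Calibration and blanks deal with mass drift and carryover, but both artefacts would repeat nicely in triplicate. Would they cancel between batches? Not reliably, because each scales with its parent glycoform, so a change in a major species would masquerade as a change in a minor one.

The nitrogen-filled cell gives you another place to shed TFA, after desolvation and with separately adjustable energy. It can also strip sugars, so its advantage needs measuring.

I am fairly sure 100 V should not be adopted untested. Keep the chromatography, but first run one batch across lower source voltages, with and without minimal collision-cell energy in all-ion fragmentation mode, if fitted. Choose the gentlest setting that clears the 114 Da satellites without increasing the less sialylated forms, then fix it for all eight batches.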